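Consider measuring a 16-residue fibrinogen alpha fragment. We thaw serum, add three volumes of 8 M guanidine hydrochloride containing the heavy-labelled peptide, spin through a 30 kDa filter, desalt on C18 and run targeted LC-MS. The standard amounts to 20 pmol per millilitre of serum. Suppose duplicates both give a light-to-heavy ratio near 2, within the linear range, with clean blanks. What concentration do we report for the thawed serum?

Your calculation depends on the light and heavy peptides behaving alike once mixed, so the first thing to consider is whether serum proteases keep working during preparation. Three volumes of 8 M guanidine give 6 M final, which unfolds and effectively stops the serum peptidases likely to trim this fragment. The standard also arrives with the denaturant, so any residual degradation would remove both forms at the same fractional rate and preserve the ratio. To bias it, proteases would have to release substantial new light peptide from precursors in 6 M guanidine, which is unlikely.

Losses on the filter or C18 cancel for the same reason. Guanidine releases peptide bound to carrier proteins, letting it mix with the standard, and a 16-residue peptide is far below the 30 kDa cutoff. Incomplete recovery would lower both signals together.

Report about 40 pmol per millilitre, or 40 nM, from 2 × 20 pmol/mL. No fourfold dilution correction is needed, because the standard is already expressed per millilitre of serum. This is the concentration in the thawed serum when guanidine was added. It need not equal the circulating concentration, since clotting and earlier handling can generate and trim fibrinogen fragments.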